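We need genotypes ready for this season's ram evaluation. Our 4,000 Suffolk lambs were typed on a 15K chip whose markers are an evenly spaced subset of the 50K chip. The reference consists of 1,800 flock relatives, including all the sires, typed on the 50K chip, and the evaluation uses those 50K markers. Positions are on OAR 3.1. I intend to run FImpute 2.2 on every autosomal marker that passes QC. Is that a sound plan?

Yes, include every marker that passes. FImpute can lose a chromosome when imputing to whole-genome sequence, where a short stretch may contain a great excess of sequence variants and hardly any array markers. Your reference is a 50K array, with an evenly spaced subset in the lambs, so that excess does not exist. There is no reason to cut out any region.

1. Apply your normal call rate and allele frequency filters, and confirm that both chips use the same allele coding and positions.

2. Check recorded parents against the genotypes and correct any pedigree errors, since FImpute makes use of family information.

3. Prepare the map, genotype and pedigree files, and run all 26 autosomes intact.

4. Make the routine accuracy check by withholding some younger reference animals, masking them to 15K and comparing their imputed genotypes with their real ones. Keep the sires in the reference so that the test resembles the lambs' situation.

If agreement meets your usual standard, pass the full imputed 50K set to the ram evaluation.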